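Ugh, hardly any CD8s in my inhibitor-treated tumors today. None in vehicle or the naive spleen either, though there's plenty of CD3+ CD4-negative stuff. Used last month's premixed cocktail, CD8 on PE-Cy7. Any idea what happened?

Your CD8 stain almost certainly failed, most likely because the PE-Cy7 deteriorated during a month in the premix. Naive spleen should be roughly 10% CD8 T cells, and yours are probably sitting in that CD3+ CD4-negative population.

Gate on those cells in the spleen file and view PE against PE-Cy7, uncompensated:

- Extra PE signal with little PE-Cy7 means the tandem has degraded, which light and prolonged fixation both encourage. Make a fresh cocktail, and distrust anything else you measured in PE today.
- No signal in either suggests the antibody was omitted or has died, or the detector settings are wrong. Run freshly stained beads to check the channel, which usually has a 780/60 filter.
- A clear PE-Cy7 population that vanishes after compensation means the matrix is wrong, and new single stains could rescue today's data.

To confirm, stain spare spleen with the old premix, the stock CD8 vial and, if available, CD8 on another fluorophore. If only the premix fails, discard it. If the stock fails too while the other color works, replace the vial. Enzymatic loss of CD8 is only worth chasing if you digested the spleen too, particularly with dispase.

If you have tumor cells left, restain them today in a free channel. An anti-CD8 beta antibody is useful here, because the old antibody, usually against CD8 alpha, may still occupy its epitope. Otherwise, you can report CD3+ CD4-negative cells as a rough proxy, bearing in mind that they include gamma delta and other double-negative T cells. I wouldn't judge the inhibitor's effect on CD8s from this run.

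Next time, mix the cocktail on the day, keep it cold and dark, and run the spleen before staining the tumors. If you fix, wash the fixative out after 15 to 20 minutes.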